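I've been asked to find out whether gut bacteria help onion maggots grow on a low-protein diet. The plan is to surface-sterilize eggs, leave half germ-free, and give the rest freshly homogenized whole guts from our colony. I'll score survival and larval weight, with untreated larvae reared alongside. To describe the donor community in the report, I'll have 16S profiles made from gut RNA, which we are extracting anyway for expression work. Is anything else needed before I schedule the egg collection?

The RNA profiles make me pause, because I know where they cause trouble in this insect. When cultured gut strains are combined in roughly the proportions that RNA reports, onion maggots survive worse than they do with no bacteria. Proportions close to the DNA profile give normal survival. Labs get differing results when they compare the two templates, so anyone writing a recipe should start from DNA and check survival and weight against natural-community and germ-free animals.

But does any number from my sequencing ever reach a pipette? The eggs will get whole gut homogenate. Its members and their proportions are set by what lives in the donors, and I won't be choosing strains or measuring out shares. The inoculum would be identical if I sequenced DNA, RNA or nothing.

A second set of libraries therefore couldn't change the treatment. I'll label the profiles as RNA-derived in the report, keep the three groups as planned, and schedule the egg collection.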